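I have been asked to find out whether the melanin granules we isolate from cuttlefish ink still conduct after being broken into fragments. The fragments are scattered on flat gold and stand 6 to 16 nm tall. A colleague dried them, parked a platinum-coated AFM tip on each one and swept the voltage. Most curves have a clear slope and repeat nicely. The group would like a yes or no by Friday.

What would an insulator of this height give on our instrument? I need that before answering. Tunnelling dies within a couple of nanometres, but tip–substrate leakage can imitate conduction up to roughly 20 nm, even in dry samples with repeatable curves. Labs disagree, and some see it vanish within a few nanometres, so I must measure our limit.

I will put vaterite and gold particles spanning the fragments' heights on the same substrate type, vacuum-dry everything overnight, and measure in dry gas with matching tips and settings. About 100 bare-substrate sweeps will show our conductance ceiling. For every particle sweep, I need the actual gap, h = z(contact) − z(substrate), and the slope near zero bias, G = dI/dV.

On a plot of G against h, my cutoff is where vaterite drops into the noise while gold stays high. Only melanin points above it count.

If none qualify, I will try thicker, continuous melanin, which could support fragment conduction without proving it. Friday's answer would be that we saw current but could not distinguish it from leakage.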